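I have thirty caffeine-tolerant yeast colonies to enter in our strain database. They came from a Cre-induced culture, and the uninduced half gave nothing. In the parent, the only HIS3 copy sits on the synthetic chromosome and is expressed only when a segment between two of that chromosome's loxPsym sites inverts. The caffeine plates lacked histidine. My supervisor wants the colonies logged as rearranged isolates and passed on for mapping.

Anyone's first move would be to log them as rearranged, and I think that is right. It would be unsafe if caffeine were the only selection, since cells that escape Cre can dominate the survivors despite an empty control. But these plates also demanded histidine synthesis, which requires an inversion within the synthetic chromosome itself. Cells with an unchanged chromosome could not grow. I will enter the thirty as selected for that inversion and start the backcrosses to learn which changes, if any, explain their caffeine tolerance.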